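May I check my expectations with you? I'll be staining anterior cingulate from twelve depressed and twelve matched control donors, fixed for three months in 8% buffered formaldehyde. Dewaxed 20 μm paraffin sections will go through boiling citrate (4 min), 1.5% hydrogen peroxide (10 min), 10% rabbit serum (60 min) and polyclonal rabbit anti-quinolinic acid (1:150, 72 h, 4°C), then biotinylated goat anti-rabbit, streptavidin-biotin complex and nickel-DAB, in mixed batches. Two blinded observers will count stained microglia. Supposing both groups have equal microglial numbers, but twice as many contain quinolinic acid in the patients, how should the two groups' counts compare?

A twofold difference in counts requires the nickel-DAB deposit to mark only cells containing quinolinic acid. The blocking step undermines this. Rabbit serum at 10% supplies roughly 1 mg/ml of rabbit IgG, far more than the specific antibody in the diluted primary, and goat anti-rabbit cannot distinguish the two. Wherever blocking IgG remains, it will recruit the secondary and the amplifying complex.

Washing and the 72-hour incubation will remove some of that IgG, but only a small fraction needs to remain in a 20 μm section to give substantial staining with such sensitive detection. If the serum is also in the primary diluent, the problem will be worse. The likely result is widespread background that hides weakly positive microglia and makes some negative cells appear positive. Mixed batches and blinding distribute this error fairly but do not remove it.

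Antigen retention is a second concern. Quinolinic acid is small and soluble and lacks a primary amine for efficient formaldehyde crosslinking, which is why carbodiimide is commonly used to anchor it. Three months in aqueous fixative, paraffin processing and boiling could remove much of it. How much survives in these blocks needs testing.

As written, the protocol is unlikely to return the true 2:1 ratio. Both groups should show heavy nonspecific staining, with counts pushed towards equality or not reliably scorable. The block should be changed to normal goat serum, matching the secondary's host. Before the donor series is stained, spare sections processed without primary under each block will show the size of the artefact, while nonimmune rabbit IgG, primary preabsorbed with conjugated quinolinic acid and similarly fixed positive tissue will test specificity and retention. Only if specific staining survives should the patients show about twice the control count.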